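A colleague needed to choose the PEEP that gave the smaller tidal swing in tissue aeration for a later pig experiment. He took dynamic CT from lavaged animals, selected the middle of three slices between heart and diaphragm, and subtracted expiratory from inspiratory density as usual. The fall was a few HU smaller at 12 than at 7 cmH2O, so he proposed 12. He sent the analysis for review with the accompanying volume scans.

Just above a pig's diaphragm, lung density tends to increase towards the hila by approximately 3 HU/mm. Inspiration shifts that denser lung into a stationary plane, concealing perhaps 5–15 HU of the fall. Both swings are thus probably underestimates, and they need not be equally affected. An extra 2 mm of movement would hide about 6 HU, enough to overturn this ranking.

Before choosing, he should work through each PEEP separately. After uniformly excluding large vessels and bronchi, he should regress the simultaneous dynamic slices' inspiratory densities on cranial position to find g. This check matters because the gradient is not found everywhere. Deformable registration of expiratory to inspiratory volumes, visually verified, then supplies mean caudal displacement d. He should examine each ventral-to-dorsal third, especially the mobile middle one.

The quantity to compare is observed change − g × d, keeping falls negative. Since direct validation is lacking, he should confirm that tracking tissue in the volumes alters the fixed-plane result by a similar amount. If the advantage vanishes, these scans do not justify preferring 12 cmH2O.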